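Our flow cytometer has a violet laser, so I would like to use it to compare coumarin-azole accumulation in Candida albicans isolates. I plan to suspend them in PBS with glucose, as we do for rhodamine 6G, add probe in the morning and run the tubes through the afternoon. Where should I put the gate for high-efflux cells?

That gate could classify susceptible cells as high-efflux, because this probe labels poorly in PBS regardless of glucose. Stain cells growing in YPAD instead, starting at 1 µM for two hours at 30 °C, and wash just before acquisition. Set gates only once a susceptible control reads clearly above a high-efflux control, a necessary check because this advice rests on limited microscopy. Stagger additions to keep exposures equal. The probe remains a drug, and long contact can inflate uptake, probably through leaky membranes, so use a time course to stop before any late surge.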